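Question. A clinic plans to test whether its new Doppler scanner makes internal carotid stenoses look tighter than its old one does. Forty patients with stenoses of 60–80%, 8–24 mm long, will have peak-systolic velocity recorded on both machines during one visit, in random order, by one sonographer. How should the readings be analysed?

Model answer. Velocity stands in for tightness here, although the lesions also vary in another dimension. When a second trait feeds a score, whichever set of cases has more of it can seem to have more of the property being scored. In carotid stenoses of at least 50%, lesions from about 7 mm upwards can give faster jets the longer they are, and so look too tight. The reason is unknown and laboratories disagree, so anyone comparing different lesions should check velocity against length divided by area.

To create a false difference between scanners, however, length would have to differ between them. Both examine the same lesions at the same visit, so any contribution from length enters both readings. Use the ordinary paired analysis. Subtract old from new for each patient, and report the mean difference, its confidence interval and the limits of agreement, without adjusting for length.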